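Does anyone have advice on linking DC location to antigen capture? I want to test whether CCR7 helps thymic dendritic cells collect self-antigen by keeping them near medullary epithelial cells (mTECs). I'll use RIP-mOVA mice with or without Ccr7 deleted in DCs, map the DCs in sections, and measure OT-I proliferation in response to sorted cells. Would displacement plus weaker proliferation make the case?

Not by themselves, because you first have to show that the antigen was captured. Standard RT-qPCR on RIP-mOVA thymus detects Ova in several medullary antigen-presenting subsets. Perhaps it's antisense, but your DCs could be producing OVA, and proliferation would look the same.

Sort each DC subset and mature mTECs from both genotypes. Measure Ova and an epithelial carryover marker, with nontransgenic and no-reverse-transcriptase controls. If only the mTECs are positive, proceed to your cocultures. If DCs are positive beyond carryover, try sense- and antisense-specific RT-qPCR with a no-primer reverse transcription control, and identify sense-positive cells by in situ hybridization with cell markers.

Are those follow-up tests sure to give you an answer? No. They address the right question, but they haven't been shown to settle this line's signal.

So call it capture only if your DCs lack detectable transcript or you exclude sense expression in them. Failing that, switch to a model that passes the check. If secreted OVA fits your hypothesis, use RIP-OVAhi, where only mature mTECs test positive.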